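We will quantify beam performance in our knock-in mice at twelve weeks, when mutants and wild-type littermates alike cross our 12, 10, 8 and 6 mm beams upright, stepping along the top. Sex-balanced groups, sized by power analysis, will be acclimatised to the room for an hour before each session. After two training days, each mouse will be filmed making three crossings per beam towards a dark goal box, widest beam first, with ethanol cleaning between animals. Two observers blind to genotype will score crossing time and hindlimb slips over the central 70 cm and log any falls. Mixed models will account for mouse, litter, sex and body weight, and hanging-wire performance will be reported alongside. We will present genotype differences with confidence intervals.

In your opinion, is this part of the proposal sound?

A hindlimb slip count is meaningful only if the mouse is trying to place its feet on top of the beam. An animal that finds the task too difficult may instead clasp the sides and drag itself along, recording few slips despite severe impairment, though not all labs find that crawling conceals a deficit. That would matter most at 6 mm. Here, however, both genotypes step upright along all four beams at the age of testing, so slips and crossing times describe the same behaviour in both groups.

Over a session, each mouse makes twelve crossings and reaches the narrowest beam both more practised and possibly more tired. Width is therefore entangled with order, which would complicate a claim about width alone. The stated comparison is between genotypes given the same sequence, though, and the scored distance totals only 8.4 metres in short bouts. Starting wide also makes an early fall, and subsequent reluctance, less likely. Hanging-wire performance and body weight will help show whether weakness or size contributes to a difference.

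A mouse newly lifted from its cage might also freeze or explore, lengthening its time for reasons unrelated to coordination. The hour of acclimatisation, two training days and dark goal box all favour a direct crossing, while scoring the central 70 cm excludes hesitation at either end. Slips provide a second measure that depends less on motivation. Scent from the previous animal is reduced by cleaning, and ethanol evaporates quickly from so small a surface. Finally, falls are logged, so failed crossings should not vanish from the record and flatter the mutants.

None of these risks seems likely to distort the comparison, particularly as the proposal claims a difference in beam performance without assigning it to a neural mechanism. The mice should be settled, familiar with the task and walking in the intended way when measured. I am fairly confident that this part of the proposal is sound, and it should go ahead as planned.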